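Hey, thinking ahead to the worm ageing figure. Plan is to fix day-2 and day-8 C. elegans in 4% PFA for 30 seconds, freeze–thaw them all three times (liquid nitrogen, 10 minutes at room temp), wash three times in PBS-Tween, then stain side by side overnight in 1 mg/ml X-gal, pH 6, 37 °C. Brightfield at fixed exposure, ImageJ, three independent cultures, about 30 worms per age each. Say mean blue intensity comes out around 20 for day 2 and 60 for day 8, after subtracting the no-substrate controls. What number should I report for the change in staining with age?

From the worm's side, thirty seconds in PFA is a brief exposure that probably fixes little beneath the cuticle. It then freezes within seconds in liquid nitrogen, which kills it and ruptures membranes. During each ten-minute thaw, its enzymes can work and move locally, but it cannot mount a stress response or make new β-galactosidase. By the overnight incubation it is a permeabilised body carrying whatever active enzyme remains from the age at which you collected it.

Each freeze–thaw cycle could let more X-gal in and cost some enzyme activity, so cycle number would matter if it varied between samples. Here both ages get three cycles, the same washes and the same staining, so shared effects largely cancel. Older worms might open up somewhat differently, but to explain your whole result, that would have to produce a threefold difference despite repeated freezing, detergent and a night for a small substrate to diffuse in. That seems unlikely unless the young worms show staining confined to obvious breaks.

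The older worm also arrives with more pigment and a thicker body. Your no-substrate subtraction handles its native colour, provided the controls are age-matched. Thickness and the nonlinear response of brightfield intensity mean that the ratio need not equal the change in enzyme concentration, but you are asking about staining, which is what you measured.

Report a threefold increase in background-subtracted mean X-gal staining from day 2 to day 8, since 60/20 = 3, equivalent to a 200% rise. Calculate the ratio within each culture and show those three values with their spread, labelling the axis as staining intensity in arbitrary units.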